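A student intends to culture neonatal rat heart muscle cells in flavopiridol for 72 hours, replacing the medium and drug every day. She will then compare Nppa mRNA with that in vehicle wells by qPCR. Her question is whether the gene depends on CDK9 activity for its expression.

**Does replacing the drug ensure lasting inhibition?**

No. In zebrafish larvae, polymerase II Ser2 phosphorylation recovers despite daily flavopiridol, and gata4 swings from low to high. Rat cells need checking separately.

**Would low phospho-Ser2 at 72 hours settle the matter?**

No. With other CDK inhibitors, MCL1 mRNA in colon cancer cells bounces back within a day while phosphorylation remains suppressed.

**What should she change?**

She should assay Nppa and phospho-Ser2 after a few hours as well as at 72, with vehicle wells for each. If the times conflict, she should first try reading direction from the earliest sample showing inhibition.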